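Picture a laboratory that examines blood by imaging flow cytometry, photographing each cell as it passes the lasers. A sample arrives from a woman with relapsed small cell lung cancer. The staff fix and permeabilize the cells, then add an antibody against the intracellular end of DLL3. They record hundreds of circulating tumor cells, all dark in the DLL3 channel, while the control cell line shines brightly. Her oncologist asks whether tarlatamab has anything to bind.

Most of us would answer no, since the control worked and the cells were plentiful. But that answer uses one end of a protein to judge the other. This antibody recognizes the cytoplasmic tail, and tarlatamab binds outside the cell. If her tumor splices the tail differently, the stain can fail while the drug still works. The control line has its own splicing, so it cannot warn you. Photographing more cells simply repeats the same blind measurement.

So what do you do? Begin with the wording. Report "cytoplasmic epitope not detected; tarlatamab binding undetermined," and advise against withholding treatment on that result alone.

Next, take another pretreatment aliquot, deplete the blood cells, and save some of what remains for RNA. Stain the rest for the extracellular domain, ideally unpermeabilized and with an antibody matched to the drug's site. This is the step that matters most, so validate that antibody under your fixation conditions.

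Set background with healthy donor blood. When you gate, keep DLL3-positive cells that lack leukocyte markers even if they also lack epithelial markers. Divide the positive tumor cells by all tumor cells. You may see 25% used as a cutoff, but it is provisional and needs revalidation for your antibody and instrument.

Then amplify and sequence the region of the transcript that encodes the tail, alongside a control that stains positive. Total transcript counts will not separate the isoforms.

Now read the two checks together. Surface staining with altered tail splicing supports a false negative. If both domains are dark and there is little transcript, you have support for low expression in those cells, though other tumor sites may differ.

The evidence for this mechanism is slight, its frequency is unknown, and this workup is not clinically validated. Low scores remain unfavorable on average, but you need these checks to interpret hers.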